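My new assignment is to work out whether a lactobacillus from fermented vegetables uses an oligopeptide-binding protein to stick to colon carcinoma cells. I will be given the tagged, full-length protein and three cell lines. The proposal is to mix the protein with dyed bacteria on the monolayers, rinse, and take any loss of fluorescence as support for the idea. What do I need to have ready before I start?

I should test whether the protein binds the bacteria themselves and, if it binds both them and the cells, compete with a piece that binds only the cells. Full-length Lp_0018, the corresponding kind of protein in Lactobacillus plantarum, forms a bridge between the two. At 10 µg/ml it gives something like ten to thirty times the normal adhesion to carcinoma cells. If mine does likewise, any blocking will be buried.

I will begin with flow cytometry for the tag, using intact bacteria in one set of tubes and carcinoma cells in another. A small shift on the bacteria counts, because a weak binder can still double attachment. I will also run a quick adhesion comparison with albumin. With no bacterial binding and no rise, I can use the protein as supplied.

A rise could mean bridging or bacteria settling in clumps. Bridging would be my leading explanation if both partners stain, but I will look at the suspension under the microscope too.

If I need the shorter construct, I will remove the N-terminal region and keep the substrate-binding domain, which for Lp_0018 abolishes both bacterial binding and enhancement. A structural model seems a sensible place to look for a boundary. The piece must lose bacterial binding and retain host binding, or I cut again elsewhere.

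Each line then gets three treatments at 10 µg/ml: the piece, the full-length protein and bovine serum albumin. Dyed bacteria go in at an OD600 of roughly 0.5 for one hour, followed by three rinses in phosphate-buffered saline and the reading.

Going by L. plantarum, I should hope for a reduction of a quarter to two thirds, with perhaps none on one line. A reduction could reflect displacement of the native protein, which I favor, or of other adhesins using the same sites. Deletion and complementation would separate those. A flat result earns a higher dose or another line before I give up on the candidate.

I will book the cytometer first and hold the main experiment until I know what binds what.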